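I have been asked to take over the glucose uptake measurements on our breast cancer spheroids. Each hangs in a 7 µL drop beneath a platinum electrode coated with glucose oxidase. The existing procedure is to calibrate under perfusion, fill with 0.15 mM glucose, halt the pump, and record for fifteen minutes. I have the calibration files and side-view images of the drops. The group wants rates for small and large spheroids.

The calibration uses flow, but the measurement does not. Peroxide, which the platinum actually detects, could collect in the drop and conceal much of the glucose decline.

I'll start by putting an enzyme-free hydrogel electrode in every drop and including drops without spheroids. If that electrode stays nearly silent and the blanks read true after allowing for evaporation, I can keep our procedure.

If peroxide matters, I need hours of data, since fifteen minutes is unlikely to resolve two exponentials. I'll bracket runs with calibrations and measure the clearance constant kP in stopped, peroxide-only solution.

The images give me V(t) = V0 − Et, with evaporation rate E. I'll scale background-subtracted current by V/V0 and fit a·exp(−kP·t) + c·exp(−kt), letting the known kP identify the glucose constant k. Subtracting the enzyme's contribution, roughly the calibration slope divided by Faraday's constant and by V0, leaves kS. Uptake is then kS times the starting glucose amount times exp(−kt).

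Small spheroids may fit poorly because the model omits transport delays. Its validation is also thin, so I'll assay harvested drops before quoting absolute rates.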